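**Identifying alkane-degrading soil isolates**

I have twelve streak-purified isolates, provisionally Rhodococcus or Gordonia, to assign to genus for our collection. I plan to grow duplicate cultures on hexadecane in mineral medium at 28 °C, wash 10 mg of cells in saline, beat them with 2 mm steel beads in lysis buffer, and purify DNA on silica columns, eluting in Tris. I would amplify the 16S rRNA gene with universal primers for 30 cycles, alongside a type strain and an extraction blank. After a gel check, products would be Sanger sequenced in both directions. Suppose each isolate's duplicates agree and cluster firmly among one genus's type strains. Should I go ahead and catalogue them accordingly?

The first place you could lose material is the harvest. Both genera have waxy, mycolic acid envelopes, and cells grown on hexadecane can cling to the oil or float during saline washes. That would matter for measuring biomass, but in a pure culture the floating and pelleted cells carry the same genome. Residual alkane should largely be removed by the lysis buffer and column washes, and serious inhibition would show on the gel.

Lysis is probably the least efficient step, because 2 mm steel beads break small, tough bacteria much less effectively than fine glass or zirconia beads. However, 10 mg of wet cells contains roughly a few billion genomes, so opening even one cell in a thousand should supply enough template for 30 cycles. Inadequate lysis would give a weak or missing band, without changing the sequence.

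Poor recovery could mislead you if an easily lysed contaminant or reagent DNA supplied most of the template. Streak purification makes the first unlikely, and the extraction blank checks the second. Either would also tend to give mixed traces or an unrelated genus, rather than a clean Rhodococcus or Gordonia sequence. The type strain provides a further check that the procedure returns the right identity.

Finally, differences between 16S copies can produce ambiguous bases, and close species can have almost identical sequences. These limit species assignment, but the two genera are well enough separated for bidirectional reads to distinguish them.

I would go ahead as planned. If the controls behave and the duplicates cluster firmly as you describe, I am confident that the risk of cataloguing an isolate under the wrong genus is low.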